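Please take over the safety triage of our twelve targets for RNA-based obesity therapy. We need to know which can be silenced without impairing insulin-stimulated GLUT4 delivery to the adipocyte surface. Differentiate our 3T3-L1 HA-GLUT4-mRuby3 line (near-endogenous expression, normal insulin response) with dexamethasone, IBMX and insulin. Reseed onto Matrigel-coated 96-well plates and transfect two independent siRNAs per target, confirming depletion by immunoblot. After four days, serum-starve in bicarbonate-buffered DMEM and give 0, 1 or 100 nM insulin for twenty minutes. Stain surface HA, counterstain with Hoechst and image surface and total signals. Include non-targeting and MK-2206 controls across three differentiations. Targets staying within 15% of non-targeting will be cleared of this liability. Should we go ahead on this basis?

Since a pass here means clearance, we should look hardest at anything that could make a harmful knockdown appear normal.

Matrigel carries growth factors that could raise basal signalling, and dexamethasone and prolonged insulin can cause insulin resistance. However, the differentiation cocktail is gone days before the assay, the cells are starved, and the zero-insulin wells would expose a raised baseline. Bicarbonate medium turns alkaline in room air, but ordinary incubation under CO2 handles that. Hoechst arrives after stimulation, too late to alter trafficking. A saturating dose could hide lost sensitivity, which the 1 nM condition covers, while immunoblots guard against failed silencing.

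That leaves the reporter itself. Near-endogenous expression largely removes the worry that excess GLUT4 swamps the sorting machinery. Still, mRuby3 adds a whole protein to a transporter steered by short cytoplasmic motifs, and a normal insulin response does not establish that it depends equally on every sorting factor. Unless it is a knock-in, it also lacks native transcriptional control. A knockdown that lowers native GLUT4 production could therefore leave reporter delivery intact while less real transporter reaches the surface. Dividing surface by total signal can similarly conceal a shrinking pool. MK-2206 would reveal neither problem, because blocking Akt should inhibit tagged and native transporters alike.

I would go ahead with one addition: treat passes as provisional until the same knockdowns preserve surface endogenous GLUT4 per cell in parental adipocytes, at the same insulin doses, using a validated antibody against its extracellular face. I am fairly confident the screen will catch major signalling defects. The risk of falsely clearing a target that affects GLUT4 supply or sorting seems moderate, but it justifies that check for a safety decision.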